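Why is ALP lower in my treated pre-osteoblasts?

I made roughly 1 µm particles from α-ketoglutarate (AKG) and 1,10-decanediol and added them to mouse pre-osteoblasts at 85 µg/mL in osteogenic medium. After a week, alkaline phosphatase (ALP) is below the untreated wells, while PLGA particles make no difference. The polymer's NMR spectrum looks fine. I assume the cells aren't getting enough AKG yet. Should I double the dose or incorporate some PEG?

Replace the diol first. Decanediol particles themselves inhibit differentiation, and they also boost cytokines in activated macrophages. Doubling the dose doubles the decanediol, and PEG merely lessens the inhibition. Your medium holds at most 0.3 mM diol (85 divided by the repeat-unit mass of 284), which seems safe. However, these cells take up AKG polyester far more readily than PLGA, so internal exposure may be greater.

With the gentler 1,8-octanediol, expect ALP to rise instead. Heat it with equimolar AKG, stirring under vacuum without catalyst at 120 °C for 36 hours, then precipitate from dichloromethane into methanol. Form particles from 50 mg of polymer, 1 mL of dichloromethane and 10 mL of 2% polyvinyl alcohol. Two minutes of probe sonication makes them smaller and more effective. Try doses around 20–30 µg per well of a 24-well plate.

Diol toxicity is a likely explanation rather than a proven one. Run your old batch alongside, confirm ALP and mineralization above untreated, diol-only and size-matched PLGA wells, and assay both resting and lipopolysaccharide-stimulated macrophages.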